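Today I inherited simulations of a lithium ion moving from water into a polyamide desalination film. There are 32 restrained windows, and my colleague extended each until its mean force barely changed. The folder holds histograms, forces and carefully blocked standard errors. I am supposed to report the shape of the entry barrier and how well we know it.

Longer runs reduce sampling error, but they leave the mismatch between a smooth model and the real landscape untouched. These tiny standard errors may therefore explain little of the scatter around a Gaussian process fit. If I impose them as its noise, the fit can account for the remainder only by bending more sharply, and I could report ripples as ion binding sites.

So I have four things to learn: kernel length, kernel amplitude, one noise variance for all histogram free energies, and another for all mean forces. The two variances go on their respective diagonal blocks of the joint value and derivative covariance. I'll integrate out the window offsets, put wide normal priors on the log parameters, and sample using the leave-one-out log score plus log priors. My band will combine each draw's conditional variance with the spread among the predicted means.

The blocked errors remain a useful comparison, and I expect the learned noise to exceed them. They might suffice if the kernel suits this film. I don't know that yet, so I'll inspect the length distribution and check well-sampled stretches against weighted histograms.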